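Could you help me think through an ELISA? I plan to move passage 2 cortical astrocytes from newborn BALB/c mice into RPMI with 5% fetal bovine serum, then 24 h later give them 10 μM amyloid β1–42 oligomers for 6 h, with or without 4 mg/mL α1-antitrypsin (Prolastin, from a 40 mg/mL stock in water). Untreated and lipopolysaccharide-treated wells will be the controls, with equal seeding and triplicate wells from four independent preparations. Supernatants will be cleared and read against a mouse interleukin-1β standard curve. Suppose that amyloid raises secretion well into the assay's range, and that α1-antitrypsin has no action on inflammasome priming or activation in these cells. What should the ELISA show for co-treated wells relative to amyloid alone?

I first ask what else distinguishes the co-treated wells. They receive 4 mg/mL of extra protein, which could stress the cells and lower secretion. But that is roughly 75 μM, only about two to three times the normal plasma level of α1-antitrypsin, and exposure lasts just six hours in serum-containing medium. An appreciable false suppression would require substantial cell loss or metabolic depression, which I think unlikely.

The stock also makes up a tenth of the well volume. Pure water would lower osmolality by 10%, but Prolastin brings its own salts, so the real change should be smaller. Diluting nutrients and serum this little should hardly matter, provided final volumes and amyloid concentrations match.

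Finally, I wonder whether the extra protein changes ELISA recovery, since an error confined to co-treated samples would not cancel against the standard curve. However, sandwich assays routinely tolerate much more protein than this, and α1-antitrypsin is not an established binder of interleukin-1β. It might protect the cytokine from proteases, but the serum already supplies antiproteases to both groups.

Under your assumptions, I expect co-treated wells to read about the same as amyloid alone, with a ratio near 1 and both clearly above untreated wells.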